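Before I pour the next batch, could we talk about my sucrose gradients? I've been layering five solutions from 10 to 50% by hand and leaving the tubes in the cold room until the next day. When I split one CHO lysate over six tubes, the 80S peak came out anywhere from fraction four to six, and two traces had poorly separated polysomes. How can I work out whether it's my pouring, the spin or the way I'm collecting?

My first suspect is collection for the wandering 80S, and disturbed layers for the poor separation. Overnight diffusion is a sound method, and tubes spun together share speed, time and temperature, so the spin is least likely.

1. Check your existing traces. If all peaks shift equally, including the free material at the top, suspect fill height or the collection start. Changed spacing or broad peaks suggest mixing or uneven flow.
2. Pour six gradients with bromophenol blue in the 50% stock, making the intermediate solutions by mixing it with the 10%. Collect three unspun, pipetting carefully from the top, and read the dye absorbance. Curves that disagree implicate pouring.
3. Collect the other three your usual way and weigh the fractions. If only these vary, look for bubbles, leaks and inconsistent dead volume. With a fractionator, try 60% chase solution at about 0.75 ml/min.
4. If both sets agree, repeat the split lysate, recording bucket numbers. Check the seals, load equal volumes and use gentle acceleration and braking.

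For the next batch, measure every layer, cap the tubes and give them equal time away from vibrating equipment. If pouring is the culprit, freeze each layer at −80°C before adding the next, then thaw overnight at 4°C, or borrow a gradient maker. Meanwhile, pool fractions by their position on the trace.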